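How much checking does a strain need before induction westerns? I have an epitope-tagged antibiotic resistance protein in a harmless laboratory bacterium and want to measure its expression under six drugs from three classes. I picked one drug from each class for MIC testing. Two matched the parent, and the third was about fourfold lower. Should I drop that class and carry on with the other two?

Those results justify neither decision yet. Within a class, a tag may cost nothing on one drug and roughly eightfold on another. Nobody can give you reliable odds, so assay parent, tagged strain and knockout together on all six.

The knockout tells you whether a fourfold drop matters. If the tagged MIC remains many times the knockout's, you can still follow induction. An eightfold margin is a reasonable guide, though not a validated threshold. Take your treatment concentrations from the tagged strain's MICs, and make that strain the reference for any mutants derived from it.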